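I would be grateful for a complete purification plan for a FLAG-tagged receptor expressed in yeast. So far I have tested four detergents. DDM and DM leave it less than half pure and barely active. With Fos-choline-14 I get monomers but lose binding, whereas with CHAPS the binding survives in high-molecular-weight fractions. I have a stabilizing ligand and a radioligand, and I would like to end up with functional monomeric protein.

Results like yours arise when one detergent separates receptors but inactivates them, while another spares them, probably by leaving lipid-protein complexes incompletely dissolved. Use the two together, **keeping Fos-choline-14 at least equal to CHAPS by weight throughout purification**. A generous CHAPS excess sounds protective but gives oligomers or aggregates. CHAPS works well below its 0.5% critical micelle concentration because its partner forms the micelles.

1. Base all buffers on 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM ligand. Start cholesteryl hemisuccinate at one tenth of the detergent weight.
2. Extract membranes at 2 mg/mL protein with 0.25% Fos-choline-14, 0.1% CHAPS (w/v) and 1 mM PMSF for five minutes at room temperature. Spin at 100,000 × g for 45 minutes.
3. Run anti-FLAG and size-exclusion chromatography in 0.1% of each detergent, collecting the monomers.
4. If tuning is needed, leave Fos-choline-14 fixed and select the least CHAPS that preserves monomer binding.
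5. Check particle dimensions by negative-stain electron microscopy, since oligomers can also appear uniform and bind ligand.
6. For saturation binding, dilute into 0.1% CHAPS with 0.01% cholesteryl hemisuccinate, and precipitate with gamma globulin and PEG before filtering. The apparent active fraction is Bmax (pmol/mg) × mass (kDa) / 1,000,000. It may be only about a tenth.
7. Compare affinities against mammalian membranes. Those in yeast membranes are often ten- to a hundredfold weaker but largely recover on purification.
8. Reconstitute into nanodiscs and test G protein nucleotide exchange with agonist, using empty discs as the control.

These conditions come from MT1 and only a few mixtures, so the effects of ratio and absolute CHAPS concentration remain unseparated. Treat them as a starting point and judge them by your own sizing and binding results.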